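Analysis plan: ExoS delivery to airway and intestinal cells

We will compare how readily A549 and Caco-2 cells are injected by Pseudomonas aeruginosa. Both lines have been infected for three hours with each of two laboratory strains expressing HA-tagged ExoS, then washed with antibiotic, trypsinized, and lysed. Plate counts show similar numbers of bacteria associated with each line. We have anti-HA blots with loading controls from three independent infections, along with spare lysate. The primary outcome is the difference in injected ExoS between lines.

The bands will be interpreted only after bacterial uptake has been measured. Although P. aeruginosa is mainly extracellular, lines that bind it equally can differ severalfold in how much they internalize. Trypsin spares ExoS inside those bacteria and ExoS they secrete from within. Our plate counts pool internal and external bacteria, so they cannot correct for this.

1. We will infect chamber slides alongside fresh blot samples, matching medium, dose, and duration. An earlier time point will capture cells before they round up.
2. Before permeabilization, we will label external bacteria green with a surface antibody. We will then fix, permeabilize, and label all bacteria red, also staining HA and actin. Bacteria that are only red are internal.
3. We will count internal and external bacteria in roughly 150 cells per condition across independent experiments. HA concentrated around internal bacteria will be recorded as suggesting secretion from within.
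4. We will calculate A549-to-Caco-2 ratios for ExoS signal, internal bacteria per cell, and external bacteria per cell. An ExoS ratio that follows the internal ratio will implicate uptake. Dividing by external counts would leave that contribution in the signal.
5. Each strain will get its own counts and blots, because effectors themselves alter uptake. We will plot signal against uptake and check whether conditions with equal uptake give equal bands.
6. We will probe lysates for the RalA mobility shift. A stronger ExoS band with less RalA modification will warn that the band may not represent effector reaching its targets.

If signal follows uptake, we will report greater cell-associated ExoS accompanying greater internalization. If uptake is negligible or similar, differing injection will remain a reasonable interpretation. This analysis is correlative. It cannot supply a correction factor, establish how much ExoS remains inside bacteria, or exclude an additional difference in surface injection.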